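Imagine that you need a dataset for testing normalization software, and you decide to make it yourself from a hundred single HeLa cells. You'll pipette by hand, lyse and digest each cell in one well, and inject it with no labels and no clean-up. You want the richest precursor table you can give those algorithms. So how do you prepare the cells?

Cysteine peptides go unseen in manual single-HeLa digests unless you add a reducing agent, and normalization can't bring them back. So put 250 µM dithiothreitol, or DTT, into your digestion mix. Even without alkylation, they show up, and the whole precursor table grows by a fifth or so. Labs do get different results, so test your own mix both ways. When digestion finishes, add acid and keep the plate cold. Then tell the search that cysteine is unmodified, with no fixed carbamidomethylation. Build your dataset that way by default.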